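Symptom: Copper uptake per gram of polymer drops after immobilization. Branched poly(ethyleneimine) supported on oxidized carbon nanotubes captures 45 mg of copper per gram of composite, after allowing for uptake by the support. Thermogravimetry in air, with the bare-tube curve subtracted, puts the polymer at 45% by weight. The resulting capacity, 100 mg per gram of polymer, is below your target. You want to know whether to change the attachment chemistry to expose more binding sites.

Check the denominator before changing the chemistry. A polyamine layer can apparently make oxidized nanotubes burn at temperatures they would otherwise survive. The bare-tube curve misses this, so the polymer figure may be inflated two- to threefold, shrinking the calculated capacity by the same factor.

Take composite that has not been exposed to copper, wash off unattached polymer and any nitrogen-containing coupling agents or solvents, and dry it well. Determine nitrogen by CHN analysis in this sample, the original oxidized support and the polymer you applied. Run replicates to confirm a clear gain over the support. The polymer fraction is w = (N_composite − N_support)/(N_polymer − N_support), assuming attachment leaves the polymer's composition unchanged.

Now divide the copper uptake by w. A hypothetical w of 0.18 would make the capacity 250 mg per gram of polymer. Revisit the attachment chemistry only if the recalculated value still disappoints.

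The evidence for this effect is narrow and indirect, so do not simply rescale the thermal result. Verify w by subtracting the polymer left in the coating liquor and washings from the amount supplied.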